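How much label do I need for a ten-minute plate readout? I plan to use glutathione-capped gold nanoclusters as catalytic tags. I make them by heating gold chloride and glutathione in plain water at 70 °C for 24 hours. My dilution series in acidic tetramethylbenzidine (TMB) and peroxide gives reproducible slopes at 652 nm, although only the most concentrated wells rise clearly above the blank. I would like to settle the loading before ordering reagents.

Remake the clusters before calculating a loading. Your mixture grows at around pH 2, so that calibration would commit you to a needlessly slow label. Add about seven NaOH equivalents per gold before heating, and confirm a pH near 10. Expect free clusters of similar size that work around thirtyfold faster.

Repeat the dilution series beside your old stock, keeping the TMB near pH 3, and find the lowest gold concentration that reliably clears the blank at ten minutes. Confirm that loading with the finished tag, since complete assays usually gain less than free clusters do.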